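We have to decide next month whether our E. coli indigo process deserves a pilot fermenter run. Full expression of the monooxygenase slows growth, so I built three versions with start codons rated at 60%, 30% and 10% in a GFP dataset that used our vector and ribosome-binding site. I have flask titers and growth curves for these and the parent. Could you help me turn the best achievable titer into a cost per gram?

Before costing anything, randomize all three bases of the monooxygenase's own start codon and screen for indigo. GFP ratings can shift severalfold and reorder on another gene, even in the same vector, so your strains may have missed the optimum.

Check that the pool is evenly mixed, then screen about 190 colonies, giving a 95% chance of including any particular codon. Shortlist by color, and compare titer and biomass with the parent. Sequence, rebuild and retest the best, since improvement is not guaranteed. Then divide cost per liter by the confirmed grams per liter.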